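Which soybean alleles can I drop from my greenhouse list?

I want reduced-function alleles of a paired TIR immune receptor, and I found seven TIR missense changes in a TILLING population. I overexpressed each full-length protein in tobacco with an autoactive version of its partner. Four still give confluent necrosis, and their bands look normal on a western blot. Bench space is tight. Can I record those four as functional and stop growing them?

Keep them until you have tested their TIR domains alone. An overexpressed receptor pair can produce full necrosis with a defective TIR domain, so you could be discarding the alleles you want. Switching triggers may just repeat the miss.

Find a wild-type TIR fragment that covers your sites and reliably kills tobacco tissue unaided. If none does, this test is unavailable. Otherwise, clone all seven changes into it with a GFP tag. Infiltrate without partner or effector, next to the wild-type fragment and free GFP, and read the leaves around day three. Blot samples taken before collapse. Complete your full-length series with the normal partner plus effector, if you know it.

An allele that accumulates normally but repeatedly gives less necrosis in either format is impaired. Consider dropping only those that pass both.

This approach has had little validation, and soybean might tolerate a change that disables the fragment. Run a known harmless variant if you can, and confirm the alleles you keep in the plants themselves.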